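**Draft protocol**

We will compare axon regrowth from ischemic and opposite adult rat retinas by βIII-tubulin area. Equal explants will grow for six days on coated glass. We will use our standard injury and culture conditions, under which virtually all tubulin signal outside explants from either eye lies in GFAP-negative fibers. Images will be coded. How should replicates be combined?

**Comments**

One label defines the outcome, which misleads whenever other cells contribute appreciably to it. After ischemia, migrating Müller cells and astrocytes can do so, because some express βIII-tubulin and pass for additional axon growth.

For that to bias the comparison, glia must supply a meaningful part of the signal in at least one group. They are identified by GFAP, and under these conditions the signal is GFAP-negative in both groups. Area is therefore a sound measure.

1. Measure tubulin area around each whole explant, using one threshold.
2. Average five to eight attached explants per retina.
3. Compare the paired eyes, treating each rat as one replicate.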